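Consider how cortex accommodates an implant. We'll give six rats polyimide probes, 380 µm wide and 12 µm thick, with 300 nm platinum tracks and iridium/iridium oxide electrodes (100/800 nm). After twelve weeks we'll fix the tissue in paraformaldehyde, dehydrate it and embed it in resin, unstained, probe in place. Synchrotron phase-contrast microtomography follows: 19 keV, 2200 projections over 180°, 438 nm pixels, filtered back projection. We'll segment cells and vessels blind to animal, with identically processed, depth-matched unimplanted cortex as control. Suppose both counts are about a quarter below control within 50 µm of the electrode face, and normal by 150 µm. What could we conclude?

The obvious reading is that the implant has depleted cells and vessels in a narrow zone, with healthy cortex beyond. That is biologically plausible, but it assumes we can detect them equally well at every distance.

Could so little metal interfere? Face-on, the layers absorb only roughly a tenth of a 19 keV beam. During rotation, however, some rays travel almost along the films, crossing tens of micrometres of platinum or iridium, and roughly 5 µm of platinum already removes nearly two thirds of the beam. Those projections lose most of their signal, and the metal edges add strong phase fringes. Filtered back projection spreads these errors into bright and dark streaks, strongest near the metal. Unstained cells and capillaries in resin have very faint contrast, so even modest streaks can defeat segmentation.

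We would then undercount both structures near the electrodes and recover normal counts farther away, which is just the pattern supposed. Our control contains no metal, blinding cannot restore obscured features, and all six rats share the artifact. To measure it, we could scan probes placed against already fixed cortex, compare metal-free stretches of the implant, and count stained sections from the scanned blocks.

For now, we can conclude that counts are normal by 150 µm. We cannot attribute the nearby deficit to tissue loss, because the imaging could account for some or all of it.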